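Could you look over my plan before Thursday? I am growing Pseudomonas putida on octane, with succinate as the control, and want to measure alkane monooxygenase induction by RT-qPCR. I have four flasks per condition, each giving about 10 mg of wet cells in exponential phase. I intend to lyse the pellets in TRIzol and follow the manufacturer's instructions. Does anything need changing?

Your plan is suitable. Lysis needs special handling when the alkane degrader is Rhodococcus or Gordonia, whose mycolic acid envelope resists routine extraction. Those cells call for an hour at 37 °C in 40 mg/mL lysozyme without detergent, followed by a silica column. You are growing Pseudomonas, a Gram-negative organism with no mycolic acids, and TRIzol opens it readily. A long digestion would only give its transcripts time to change. Extract as you intended, treat with DNase, and confirm integrity on a gel before reverse transcription.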